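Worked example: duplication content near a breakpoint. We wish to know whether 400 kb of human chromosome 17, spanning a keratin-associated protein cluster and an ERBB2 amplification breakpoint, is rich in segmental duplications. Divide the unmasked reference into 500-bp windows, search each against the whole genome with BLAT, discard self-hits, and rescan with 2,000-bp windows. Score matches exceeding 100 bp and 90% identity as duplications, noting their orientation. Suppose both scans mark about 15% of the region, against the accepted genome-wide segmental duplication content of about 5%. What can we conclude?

Consider what happens to a single Alu element in this region. It is about 300 bp long and, because the reference is unmasked, enters the search as part of an ordinary window. It then meets a genome containing roughly a million relatives. Its self-hit is discarded, but if it is young or moderately young, some other copy will exceed 90% identity over 100 bp. It leaves the procedure labelled a segmental duplication, although it arose by retrotransposition. Young L1 fragments take the same route. BLAT's handling of overused seeds suppresses some such hits, but does not amount to repeat masking.

This effect is large enough to matter. The marked sequence totals 60 kb, against 20 kb expected at 5%. The 40 kb excess equals about 130 Alus, or fewer if whole windows are scored. At the genome-average density of about 10%, a 400 kb region already holds roughly that many. Not all will qualify, but L1 and other repeats add to the count, so no unusual local excess is needed to explain much of the gap. The 2,000-bp rescan offers no protection, since the same Alu still passes the same 100-bp threshold inside a larger window.

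The benchmark also measures something different. The accepted 5% counts alignments of at least 1 kb at 90% identity or more, excluding matches due solely to common repeats. The looser rule used here would probably mark well over 5% of ordinary sequence. Keratin-associated protein genes may contribute real duplications, but their short, repetitive coding sequences can also match without belonging to kilobase-long duplicated blocks.

The result therefore shows only that about 15% of the region has short, close matches elsewhere. It does not establish threefold enrichment in segmental duplications, or a link to the breakpoint. To decide, mask common repeats, extend and join the remaining alignments, require at least 1 kb at 90% identity, and compare with repeat-matched 400 kb regions processed identically.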